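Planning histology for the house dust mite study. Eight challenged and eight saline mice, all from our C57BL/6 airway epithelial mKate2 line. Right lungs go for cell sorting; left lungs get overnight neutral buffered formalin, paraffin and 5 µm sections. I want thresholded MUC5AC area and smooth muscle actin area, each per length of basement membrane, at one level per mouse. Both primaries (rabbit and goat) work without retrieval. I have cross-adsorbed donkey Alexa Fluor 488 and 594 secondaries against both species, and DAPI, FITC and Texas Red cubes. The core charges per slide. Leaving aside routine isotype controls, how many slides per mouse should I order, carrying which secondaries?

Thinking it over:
Two targets and a nuclear stain fit three cubes, and rabbit and goat primaries can share a section with cross-adsorbed donkey secondaries. The antibodies give me no reason to pay twice. That assumes both signal channels start out empty, though, and these mice make mKate2 in their airway epithelium. I think of it as the sorting marker, but it is in the left lung too, and its spectrum sits squarely in the Texas Red cube.

Would it still glow? Formalin, alcohols and hot wax often quench fluorescent proteins, but fixation holds the protein in place, and some red ones can keep appreciable fluorescence. I'm also skipping the heat retrieval that would probably finish it off. Survival is only a risk, but with MUC5AC on 594, any remnant would lie in exactly the cells I'm thresholding. It could give saline mice false mucin area and vary with epithelial thickening after challenge.

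Separate slides with both targets on 488 would avoid that, but anatomy offers a cheaper way. Smooth muscle lies beneath the basement membrane, which I'm already tracing for the denominator. With actin on 594, residual reporter falls on the luminal side of that line, and at 5 µm there should be little overlap in transversely cut airways.

The tissue's own fluorescence could still argue against that assignment. However, elastic fibres are most troublesome in green and run beside the muscle, which is another reason to keep actin red. They and most red cells lie outside the epithelium, where bright MUC5AC granules should threshold comfortably in FITC.

I'll order one slide per mouse, sixteen altogether, with DAPI, donkey Alexa Fluor 488 against the MUC5AC primary's host and donkey Alexa Fluor 594 against the actin primary's host. My one safeguard is to measure actin only in the airway wall beneath the traced basement membrane. I have little doubt this will work whether or not any mKate2 survives.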